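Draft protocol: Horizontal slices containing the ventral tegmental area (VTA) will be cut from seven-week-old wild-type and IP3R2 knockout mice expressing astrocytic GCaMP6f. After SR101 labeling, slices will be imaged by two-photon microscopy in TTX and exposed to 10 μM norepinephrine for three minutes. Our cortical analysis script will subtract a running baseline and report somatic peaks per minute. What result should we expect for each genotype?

Comments: The draft carries a method from one tissue into another, along with its assumption that activity comes as separate spikes. A tool that looks for fast events treats slow ones as drift, so a response that changes shape can appear to have gone.

IP3R2 deletion largely silences somata elsewhere, but about 90% in the VTA can still respond, probably using other IP3 receptors. Their rise is low and sustained, and your script could flatten it. You would then report lively wild types and silent knockouts, a result familiar enough that nobody would question it.

The underlying traces may instead show large oscillations in nearly all wild-type somata and plateaus about a third as high in knockouts. Treat this forecast as provisional, since labs disagree for unexplained reasons, and wild types sometimes show nothing obvious even at 40 μM. Revise as follows.

1. Confirm wild-type responses in your own slices. If there are none, test hippocampal astrocytes as a positive control and postpone interpreting knockouts.
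2. Replace the running baseline with a fixed pre-drug F0.
3. Analyze the minute after the whole-field signal rises two standard deviations above baseline.
4. Drop peak frequency, and compare maximum ΔF/F0, area under the curve and trace shape.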